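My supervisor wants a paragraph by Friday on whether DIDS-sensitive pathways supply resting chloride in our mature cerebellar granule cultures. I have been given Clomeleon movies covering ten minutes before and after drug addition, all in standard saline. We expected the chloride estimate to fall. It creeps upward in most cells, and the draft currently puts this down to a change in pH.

That claim needs testing. If DIDS depolarizes these cells, chloride could really be entering by routes it leaves open. I'll rerun the treatment with gluconate replacing all but about 8 mM of bath chloride. Losing the creep would favor influx, and keeping it would implicate pH or optics. A pH dye will cover side effects of the substitution. I'll also record DIDS alone in current clamp, since 10 mV of depolarization means roughly half again as much chloride at equilibrium. Causation would remain uncertain until I tried holding voltage fixed.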